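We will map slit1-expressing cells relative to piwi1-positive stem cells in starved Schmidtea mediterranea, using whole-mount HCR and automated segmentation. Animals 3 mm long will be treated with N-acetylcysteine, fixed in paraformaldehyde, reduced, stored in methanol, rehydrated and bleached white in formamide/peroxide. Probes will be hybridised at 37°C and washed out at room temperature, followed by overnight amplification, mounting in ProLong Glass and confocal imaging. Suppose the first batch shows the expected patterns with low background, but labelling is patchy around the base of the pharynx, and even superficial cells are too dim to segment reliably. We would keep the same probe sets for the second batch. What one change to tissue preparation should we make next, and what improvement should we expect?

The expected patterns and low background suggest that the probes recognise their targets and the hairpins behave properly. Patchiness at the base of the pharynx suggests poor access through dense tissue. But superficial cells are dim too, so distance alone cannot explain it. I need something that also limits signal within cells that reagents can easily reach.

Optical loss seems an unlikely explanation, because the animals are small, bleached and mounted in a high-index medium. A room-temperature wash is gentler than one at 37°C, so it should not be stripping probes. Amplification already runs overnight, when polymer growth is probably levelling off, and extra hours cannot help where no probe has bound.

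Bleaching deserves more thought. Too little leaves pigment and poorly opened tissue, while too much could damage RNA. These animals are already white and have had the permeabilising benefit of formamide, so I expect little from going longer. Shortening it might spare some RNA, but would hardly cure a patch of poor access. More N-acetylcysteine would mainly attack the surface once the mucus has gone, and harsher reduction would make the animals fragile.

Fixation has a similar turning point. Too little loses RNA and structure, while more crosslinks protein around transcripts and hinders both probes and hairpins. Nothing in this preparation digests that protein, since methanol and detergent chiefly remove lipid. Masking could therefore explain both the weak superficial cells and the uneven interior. But the absence of a protease step does not show that protein is the obstacle. Which treatment actually raises signal in cells that reagents already reach? Residual lipid or tightly packed fixed material could matter just as much, and nothing in this first batch separates those possibilities.

Here I have to rely on a small amount of experimental evidence in these animals, because it cannot be worked out from the facts given. In whole-mount HCR, proteinase K mostly evens out deep labelling and leaves individual cells dim, and an SDS soak helps neither fault. The amino alcohol, urea and Triton solution DEEP-Clear S1 usually improves brightness and depth together when used before hybridisation. Why it does so is uncertain, and its benefit extends to animals with no pigment left to remove.

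My one change would be 30 minutes in DEEP-Clear S1 at 37°C after bleaching, washed out before prehybridisation. Superficial cells should become clearly brighter, and labelling at the pharyngeal base should become more continuous. I would leave a few animals untreated and compare intensity per cell against depth with the microscope settings fixed. I am reasonably confident this will make segmentation much easier, although I cannot promise a particular fold increase.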